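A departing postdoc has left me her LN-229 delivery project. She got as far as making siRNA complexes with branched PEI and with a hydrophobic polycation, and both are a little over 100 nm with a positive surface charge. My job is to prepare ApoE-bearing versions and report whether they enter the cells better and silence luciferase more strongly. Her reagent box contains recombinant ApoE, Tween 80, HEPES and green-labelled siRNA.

The customary route is Tween 80 first and ApoE second, but what works on solid particles can cost polyplexes nearly all their uptake. I could get tidy size distributions, a healthy charge and a heavier ApoE band from a useless batch. Cutting the Tween is no dependable escape, because low concentrations can destabilize PEI complexes.

So the Tween stays in the box. I will let the complexes assemble for half an hour in 10 mM HEPES at pH 7.2, using N/P 7 for PEI. They then get one room-temperature hour with 12.5 µg/mL ApoE, an amount I can tune later.

Each well of a 24-well plate will receive 50 pmol siRNA for 24 hours without serum, whether coated, uncoated or free, in matching volumes. My report will rest on trypan-quenched cytometry and parallel luciferase measurements.

PEI will probably barely improve, whereas the hydrophobic polymer should hold ApoE better and might gain half again in uptake, with a smaller change in silencing. Those expectations may not carry over to LN-229, so the uncoated wells are essential.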